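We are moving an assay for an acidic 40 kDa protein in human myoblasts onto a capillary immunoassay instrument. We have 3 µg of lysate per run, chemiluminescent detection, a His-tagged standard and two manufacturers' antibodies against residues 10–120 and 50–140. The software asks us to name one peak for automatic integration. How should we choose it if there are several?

Before letting your reagents vote, ask whether they could agree for a bad reason. Confirmation is weak whenever the same misleading signal can satisfy every test. In flies, RNA interference and CRISPR in body cells can both cause sickness although inherited loss of the gene is harmless, possibly because unrelated artifacts produce the same poor health.

Your antibodies have residues 50–120 in common and might both report one unrelated protein. On gels, tags can also add more apparent size than their mass warrants. I can only suspect that in capillaries, but together these effects could have you integrating an off-target in every run.

Do not name the tallest shared peak just because it matches the standard. Yours may be a minor peak at a smaller apparent size. Run untagged, tagged and empty-vector transfections on the instrument, and add an antibody against the C terminus. Then compare equal loads of control and knockdown lysate, verifying depletion by qPCR. Examine every peak with every antibody, and name the one that shrinks consistently and coincides with the untagged product.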